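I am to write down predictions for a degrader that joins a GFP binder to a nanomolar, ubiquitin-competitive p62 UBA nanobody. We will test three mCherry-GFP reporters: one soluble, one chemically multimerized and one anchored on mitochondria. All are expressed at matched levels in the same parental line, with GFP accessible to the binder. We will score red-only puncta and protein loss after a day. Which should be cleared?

Unequal expression could spoil the comparison, but the levels are matched. What does differ is how much clustering each cargo provides, while the recruited protein is assumed to bring its own.

If a binder strips its partner of self-assembly, which a remote epitope doesn't rule out, then only substrates that crowd the partner together can make up the loss. Here the things to be crowded are p62's LC3-interacting motifs. Predicting three successes could lead me to read two failures as faulty reporters.

One UBA nanobody disrupts p62 oligomers even with PB1 intact. Its degrader clears mitochondria but fails on both soluble and chemically multimerized reporters. I couldn't have deduced that last failure, since the required density is unknown, as is the mechanism of disruption.

I'll predict mitochondria only, provisionally, because our nanobody may leave oligomers alone. To find out, I'll run p62 with excess nanobody on a sizing column and look for full-length protein eluting later, near K7A/D69A. I'll also test p62 fused directly to the GFP binder, which should clear the other two reporters. If the shift and the pattern both appear, we should reserve this degrader for densely assembled cargo.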